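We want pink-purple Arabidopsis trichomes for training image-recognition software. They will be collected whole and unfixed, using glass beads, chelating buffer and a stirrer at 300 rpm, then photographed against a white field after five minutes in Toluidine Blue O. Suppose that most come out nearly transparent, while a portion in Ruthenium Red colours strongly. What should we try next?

Most people would suspect that the chelator had removed the pectin, but Ruthenium Red would show that it remains. The more telling feature is a brief treatment of material isolated with little damage. An unbreached covering can keep a reagent from an abundant target. Peptide released by leaky bacteria, for example, can escape acid extraction almost entirely, probably because it is packed in membrane vesicles.

Here the intact trichome probably delays Toluidine Blue O, although Ruthenium Red is not visibly affected by the release method. Discarding the pale cells would waste most of the preparation and might train the software chiefly on damaged specimens.

The next thing to try is a longer stain. The five minutes that suffice after vortexing leave most stirred trichomes faint, but an hour turns them pink-purple. Add 20 µL of 0.02% aqueous dye to 20 µL of rinsed suspension, close the tube, and leave it in the dark for 60 minutes at room temperature. An hour is a starting point, so extend it if many cells remain pale before collecting the training images.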